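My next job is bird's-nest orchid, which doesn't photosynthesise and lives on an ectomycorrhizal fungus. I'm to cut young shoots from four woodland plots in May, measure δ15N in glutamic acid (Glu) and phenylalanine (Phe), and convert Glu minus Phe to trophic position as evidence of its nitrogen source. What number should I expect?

I'll be collapsing two measurements into one, on the understanding that the second merely records background. Whenever that second quantity responds more than assumed, subtracting it removes real signal. I remember this from exon arrays: software that overstates a gene's rise in expression makes its individual segments appear to be spliced out.

So does Phe merely record background? In animals it nearly does, and that would predict a position around 3 or higher, one step above the fungus. But the sparse measurements in plants like mine put Phe 11–20‰ above the fungus, with Glu scarcely altered. Probably phenylpropanoid synthesis consumes the lighter Phe. The fungus lifts Glu, the plant lifts Phe, and the gap closes. I should expect about 0.5–0.9, which I could easily misreport as inorganic nutrition.

I'll keep the amino acids apart, then. In each 2 × 2 m plot I'll also collect several autotrophs and subtract their mean from the orchid's value. Roughly 14‰ for Glu and 16‰ for Phe would be typical, though these aren't thresholds. I'll also get fungal tissue, or heavily colonised roots failing that, and check that Phe has risen further above it than Glu has.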